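When does extra effort reduce the return? Consider a cryogenic mill, which shatters dried root with a magnetically propelled rod. Above a certain rate the powder gets coarser, perhaps because the rod is pulled back before it lands properly. Running for longer does not make up the difference.

Consider also the conversion of ketones to amines, used to label natural organic matter for mass spectrometry. Raising the reagent dose first increases the product and then decreases it, and nobody knows why. These cases share a curve with a peak in the middle, which cannot be seen from one forceful setting.

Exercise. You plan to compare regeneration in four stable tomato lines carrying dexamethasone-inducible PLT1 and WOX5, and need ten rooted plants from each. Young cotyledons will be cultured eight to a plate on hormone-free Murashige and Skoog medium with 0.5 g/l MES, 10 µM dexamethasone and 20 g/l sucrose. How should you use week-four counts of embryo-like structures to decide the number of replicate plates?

Solution. The calculation assumes that a strong, unbroken stimulus gives finished product in proportion to the early response. Past an optimum, that proportion breaks down. Inducer exposure matches milling rate or reagent dose, and counting early structures is like counting impacts without examining the powder.

In these lines, dexamethasone throughout the medium produces masses of structures that stop at the globular stage. Competition and excessive expression are possible causes, both unproven. The counts would badly overpredict plant numbers, and extra plates would only repeat the failure.

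Change the delivery before choosing the replication, because local induction gives fewer embryos but allows them to mature. Form beads from 10 µl drops of sterile 1.6% alginate in 1% calcium chloride. Equilibrate them for over an hour in liquid medium, then in medium containing 10 µM dexamethasone. A two-hour soak and one bead per explant are reasonable guesses. Put them on the upper surface of cotyledons lying on inducer-free medium, with solvent-only beads as controls. No conversion rate is established, so run a first batch, allowing about eleven weeks to shoots, and calculate plate numbers from each line's rooted plants per explant.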